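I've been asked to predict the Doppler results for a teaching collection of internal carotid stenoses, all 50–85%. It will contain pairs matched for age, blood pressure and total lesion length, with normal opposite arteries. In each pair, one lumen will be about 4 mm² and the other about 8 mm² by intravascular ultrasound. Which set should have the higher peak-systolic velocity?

I'm predicting a group difference in an indirect measure, so I should ask what else feeds it. A group rich in some other score-raising trait can come out ahead for the wrong reason. With these stenoses, the candidate is length. From about 7 mm, longer lesions can run faster at the same area, so a long, wider one may outpace a short, tighter one. This is unexplained and not every lab finds it. With unmatched lesions, I'd check by fitting velocity against length divided by area.

But that distortion needs one set to be longer, and these pairs are matched for length. Whether velocity follows area alone or length divided by area, the ordering is the same. I'll predict higher average velocity in the 4 mm² set, allow for some overlap, and compare the velocities directly.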